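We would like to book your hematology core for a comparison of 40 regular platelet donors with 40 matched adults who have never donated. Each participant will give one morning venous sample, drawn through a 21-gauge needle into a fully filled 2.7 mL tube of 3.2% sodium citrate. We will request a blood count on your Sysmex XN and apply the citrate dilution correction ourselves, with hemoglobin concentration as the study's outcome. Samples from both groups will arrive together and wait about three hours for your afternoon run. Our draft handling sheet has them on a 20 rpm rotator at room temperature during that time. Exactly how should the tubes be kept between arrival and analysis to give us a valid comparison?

The handling needs to preserve hemoglobin concentration equally in both groups, so the question is whether three hours of rotation could change that particular measurement.

Prolonged mixing in citrate can activate or clump platelets, and regular donors' platelets might respond differently from those of controls. That would matter for a platelet count or function assay. The XN, however, measures hemoglobin photometrically after lysing the red cells, and small platelet aggregates should have a negligible effect. A true clot could interfere, but a fully filled, properly mixed citrate tube should stay anticoagulated.

Rotation might also damage a few red cells, conceivably more in donors if repeated donation has left them iron depleted. Yet 20 rpm is gentle, and any released hemoglobin remains in the sample and is still measured. Likewise, slight cell swelling could shift mean cell volume and hematocrit without changing the hemoglobin per volume of whole blood.

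Chemical deterioration is not a realistic concern over three hours at room temperature, and capped tubes prevent evaporation. Refrigeration would therefore offer no benefit. Settling can produce a real error if a tube is sampled without adequate remixing, but rotation prevents it. Upright storage followed by thorough mixing would also work, without making the comparison more valid.

Finally, liquid citrate dilutes the blood. With 2.7 mL of blood and 0.3 mL of anticoagulant, the correction is 3.0/2.7, or about 1.11. Differences in hematocrit alter the citrate concentration in plasma, but not this whole-blood dilution. Full tubes keep the factor consistent, and shared arrival and analysis remove any obvious batch difference between groups.

The tubes should therefore be kept as drafted: capped, at room temperature and on the 20 rpm rotator for the roughly three hours until analysis. Corrected hemoglobin should be essentially the same as it would have been on arrival, with no meaningful handling bias between donors and controls. Confidence in this is high, and the handling sheet needs no change.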